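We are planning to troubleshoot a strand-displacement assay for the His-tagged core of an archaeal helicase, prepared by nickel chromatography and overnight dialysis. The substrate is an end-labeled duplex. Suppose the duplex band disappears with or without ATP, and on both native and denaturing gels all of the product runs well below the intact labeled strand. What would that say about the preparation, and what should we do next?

Activity without ATP sometimes calls for more dialysis. The thioredoxin-tagged core of Wildcat Gp80, for example, can release DNA strands without added ATP after overnight dialysis, but needs ATP once dialyzed further. That concern applies when the products are intact strands.

Your products would be shorter than the starting strand, even under denaturing conditions. Neither fueled unwinding nor passive melting cuts DNA, so the ordinary interpretation is right, and you should look for a nuclease.

First incubate the substrate in reaction buffer alone to check your reagents. If it stays intact, run the protein through gel filtration or ion exchange. Examine the fractions by SDS-PAGE and test each for cleavage on a denaturing gel. Cleavage that separates from the core indicates a contaminant. If it follows the core, the activity may be the protein's own, and further purification will help you distinguish that from a tightly associated enzyme.

Do not score loss of the duplex band as unwinding. Track down the nuclease, and resume helicase measurements with fractions that leave the strand at full length.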